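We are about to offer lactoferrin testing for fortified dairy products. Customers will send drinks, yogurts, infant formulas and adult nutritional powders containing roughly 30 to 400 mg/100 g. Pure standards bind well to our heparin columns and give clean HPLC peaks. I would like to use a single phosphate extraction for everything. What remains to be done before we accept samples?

You still need to validate each product type, because food can hold lactoferrin back and its calcium can hinder binding. Pure standards face neither obstacle.

Prepare spikes spanning 25–500 mg/100 g, with unspiked partners. Begin with two extractions in warm 0.2 M phosphate at pH 8, pooled before cleanup. Divide the increase in each result by the amount added, aiming for at least 90%. Many products should pass. Watch partially hydrolysed formula particularly, since some laboratories lose about half and others very little, and why has not been established.

For products that fail, make fresh phosphate containing, per litre, 120.1 g urea, 4.68 g NaCl, 1.49 g disodium EDTA dihydrate and 1.6 mL Tween 20. Finish by adjusting to pH 6.0, as this mixture becomes less effective towards pH 8. Heparin binding withstands the urea. Screening additives only singly can hide their joint benefit. Allow for two or three extractions under 100 mg/100 g.

This fallback comes from a single laboratory, so let your own repeat spikes decide whether to adopt it.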